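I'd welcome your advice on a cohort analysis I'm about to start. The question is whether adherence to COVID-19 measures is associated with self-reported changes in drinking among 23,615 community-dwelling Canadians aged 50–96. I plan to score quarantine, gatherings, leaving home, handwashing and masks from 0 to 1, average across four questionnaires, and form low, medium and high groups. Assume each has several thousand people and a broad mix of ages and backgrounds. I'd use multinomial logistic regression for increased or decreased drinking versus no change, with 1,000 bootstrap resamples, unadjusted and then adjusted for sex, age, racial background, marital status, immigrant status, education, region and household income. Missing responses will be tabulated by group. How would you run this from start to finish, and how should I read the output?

Age, income, education and adherence will overlap, so it is worth asking whether adjustment could make your estimates unstable. As a rough illustration, with 900 people increasing their drinking and 5,000 unchanged in each group, a log odds ratio has a standard error near 0.05, giving a 95% interval of about 10% either way. Even a variance inflation factor of two widens that only to about 15%. Serious trouble would require the covariates to nearly determine adherence, which your large, broadly mixed groups make implausible. You should also have thousands of events for a few dozen coefficients per outcome.

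Missing responses could cost some precision, but losing a fifth of the cohort would widen intervals by only about 12%. Appreciable bias would require sizeable losses related jointly to adherence and drinking change. Your tabulation will help show whether multiple imputation is worth adding.

I would run it as planned. Code all five items so that higher means more adherent, and fix the minimum number of completed questionnaires, the cut points and the handling of non-drinkers beforehand. Tabulate characteristics, outcomes and missingness by group. With low adherence and no change as references, fit the unadjusted and adjusted models on the same people, allowing age a curved effect and checking variance inflation and sparse categories. Resample whole participants 1,000 times, refit, and report odds ratios with percentile intervals alongside adjusted probabilities of all three outcomes.

Each model gives four main comparisons: medium and high versus low adherence, for increased and for decreased drinking. An adjusted value of 0.80 for high adherence and increased drinking would mean 20% lower odds of reporting an increase rather than no change, at the same covariate values. Both outcomes can move in the same direction, and a shift after adjustment most likely reflects demographic confounding. A narrow interval around one indicates little association. Read all of these as associations with self-reported change, without inferring that adherence caused it.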